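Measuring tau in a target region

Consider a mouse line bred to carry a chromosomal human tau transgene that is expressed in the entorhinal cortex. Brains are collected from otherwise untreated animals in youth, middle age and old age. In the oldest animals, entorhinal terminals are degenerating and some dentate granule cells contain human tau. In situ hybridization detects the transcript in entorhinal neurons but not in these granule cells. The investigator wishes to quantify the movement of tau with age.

The interpretation of downstream staining depends on how the gene reached the source neurons. Where an injected AAV supplies it and the projection then dies, vector liberated from the terminals is a leading explanation for positive target cells. Such experiments require a reporter tested during degeneration, since a reporter in healthy axons cannot reveal the leak.

Here the gene is carried in the germline and nothing was injected. Terminal loss has no particles to liberate, and the standard analysis applies. The ordinary concern with a transgenic line, expression in unintended cells, has been addressed by the hybridization.

Sample sections systematically through the dentate gyrus, with the observer unaware of age. Stain with a human-specific tau antibody and a neuronal marker, using nontransgenic littermates to define background. For each animal, calculate 100 times the number of tau-positive granule cells divided by the number examined, and compare the age groups. A rising percentage in cells lacking the transcript is reasonably read as increasing accumulation of tau received from other neurons.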